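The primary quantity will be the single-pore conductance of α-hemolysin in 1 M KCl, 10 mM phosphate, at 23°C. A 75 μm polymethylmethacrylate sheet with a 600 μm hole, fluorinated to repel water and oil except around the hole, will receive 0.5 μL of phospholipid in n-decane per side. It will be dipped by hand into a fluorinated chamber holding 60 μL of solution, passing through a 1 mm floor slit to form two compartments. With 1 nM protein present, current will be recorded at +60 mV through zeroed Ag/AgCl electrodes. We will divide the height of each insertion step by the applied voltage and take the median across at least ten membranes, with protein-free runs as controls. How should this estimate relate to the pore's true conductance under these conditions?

The median step height divided by 60 mV will be read as the conductance of one pore. We expect steps of roughly 50–60 pA, corresponding to about 0.8–1 nS.

This reading could be threatened if salt solution bridged the gaps around the sheet and carried current past the membrane. However, the fluorinated surfaces resist wetting, which keeps solution out of those narrow gaps. Any remaining leak would also lie in parallel with the membrane, so under voltage clamp it would add to the baseline and drop out when we subtract the current before an insertion from the current after it. To reduce the voltage across the pore appreciably, the leak resistance would have to approach that of the electrodes and solution, roughly kilohms. Such a short would pass microamps and saturate the amplifier, leaving no steps to measure. An unstable leak would be evident in the baseline and the protein-free runs.

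The straightforward reading therefore holds. The median from clean insertion steps should closely match the true single-pore conductance at +60 mV in this buffer.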